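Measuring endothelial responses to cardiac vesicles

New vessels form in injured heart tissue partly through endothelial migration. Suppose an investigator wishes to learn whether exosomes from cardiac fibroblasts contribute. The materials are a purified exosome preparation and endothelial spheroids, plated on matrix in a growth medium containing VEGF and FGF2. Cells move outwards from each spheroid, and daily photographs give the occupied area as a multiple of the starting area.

The customary test adds exosomes and looks for extra outgrowth. Its weakness is that the controls already contain endothelial exosomes and potent growth factors. If these saturate the response, an active preparation will be scored as inactive.

A better first experiment also lowers the recipients' supply and asks whether donor material replaces it. Choose a GW4869 dose that leaves cells viable throughout and measurably reduces vesicles released per cell. With DMSO held constant, set up liposomes alone (A), exosomes alone (B), inhibitor plus liposomes (C), and inhibitor plus exosomes (D). Supply 10 µg/mL exosomal protein at plating and every 48 hours, maintaining inhibition.

The key quantity is the rescue, D − C. Where A clearly exceeds C, dividing by A − C gives the share of lost migration recovered. Testing (D − C) − (B − A) over independent experiments shows whether suppression exposed a response.

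Rescue does not imply that fibroblast exosomes are unique, which requires comparison with equal amounts of endothelial exosomes under inhibition. Support for the design comes from a narrow range of tumour cultures, so confirmation by RAB27A knockdown is prudent.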